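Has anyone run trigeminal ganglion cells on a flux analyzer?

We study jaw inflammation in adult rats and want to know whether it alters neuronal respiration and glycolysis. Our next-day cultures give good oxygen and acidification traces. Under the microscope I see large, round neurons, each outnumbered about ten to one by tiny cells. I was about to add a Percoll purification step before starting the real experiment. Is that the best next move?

Hold off until you know what the tiny cells contribute. Head counts can mislead: in overnight dorsal root ganglion cultures, a similar minority of bulky neurons can account for most acid output as well as most oxygen uptake. A gradient could cost you neurons for little gain. Don't assume that this carries over to trigeminal tissue, though, especially as inflammation can activate glia.

Plate duplicate sets from inflamed and control rats without any coating. Shortly after plating, wash one set repeatedly with medium, piloting the timing so that the poorly adherent neurons come away. Assay everything together the next day, including stimulated rates. Count with NeuN and DAPI, because a quiet well proves nothing if it is empty.

After subtracting background, divide the washed rate by the unwashed rate, then divide by the fraction of non-neuronal cells retained. That estimates their share of each readout. Leftover neurons inflate it, and satellite glia that leave with neurons go untested.

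If the share cannot plausibly account for your effect, drop the gradient, but check that neuronal proportions match between groups.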